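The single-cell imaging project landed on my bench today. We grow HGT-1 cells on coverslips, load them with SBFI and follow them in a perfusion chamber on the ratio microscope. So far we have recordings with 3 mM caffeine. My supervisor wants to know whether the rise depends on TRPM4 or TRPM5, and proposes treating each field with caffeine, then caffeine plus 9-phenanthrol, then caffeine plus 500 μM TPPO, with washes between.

Using each cell as its own control is attractive, but it cannot separate a drug's own signal from caffeine's. The 9-phenanthrol overlaps SBFI spectrally and washes out incompletely, so it could contaminate every later frame. That much TPPO rivals caffeine as a stimulus in this line, giving about a doubled rise together, despite the response being mostly lost on TRPM5 silencing. Nicotine would just pull resting sodium down.

I therefore need separate coverslips for TRPM4 knockdown, TRPM5 knockdown, mock and non-targeting treatment, plus sister cultures for qPCR. Each group gets vehicle runs and caffeine runs. At 30 minutes I will take the 340/380 ratio, R, and calculate R(caffeine)/R(vehicle) − 1. Dividing the knockdown response by the control response and subtracting from one gives the inhibition. I want at least four independent transfections, because neighboring cells are not independent repeats.

Sodium-free perfusion should abolish the rise, and histamine should not mimic it. Little is established about weaker TPPO here, so spare coverslips can go to a dilution series without caffeine.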